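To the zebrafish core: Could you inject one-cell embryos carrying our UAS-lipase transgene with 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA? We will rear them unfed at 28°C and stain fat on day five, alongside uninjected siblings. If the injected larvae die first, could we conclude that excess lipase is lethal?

Your groups would differ both in the gene under study and in the protein that switches it on. Such a helper, made throughout the body for days, can do damage that gets blamed on its target. Here you could call the lipase lethal when the larvae would have died without it.

Under your conditions, Gal4-VPR itself kills essentially all embryos by day five, whereas most tolerate QF-VPR. That implicates Gal4's DNA-binding domain, though the mechanism is unknown. A bigger batch won't help, so we suggest QF-VPR, with the lipase moved under QUAS. We would first try 1, 3, 7.5 and 15 pg, with transposase, in embryos lacking the lipase transgene. Then compare carriers with noncarriers, giving both the same tolerated dose.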